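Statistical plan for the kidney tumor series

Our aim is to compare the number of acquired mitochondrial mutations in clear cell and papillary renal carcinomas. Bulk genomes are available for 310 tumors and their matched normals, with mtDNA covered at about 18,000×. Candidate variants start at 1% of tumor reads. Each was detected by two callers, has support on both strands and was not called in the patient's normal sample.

Burden will be counted above 5% heteroplasmy by default. Neither this depth nor these filters eliminate systematic errors, so a glut of candidates at 1–5% may signal inflated counts. Before comparing subtypes, we will plot strand-specific substitution spectra for 1–2%, 2–3% and 3–5% against the spectrum above 5%, looking especially for excess T>G and diminished strand bias. The cutoff will drop only if every bin gained resembles the higher calls, and abnormal bins will remain unresolved. This check is needed because the default has limited backing and sacrifices some true mutations.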